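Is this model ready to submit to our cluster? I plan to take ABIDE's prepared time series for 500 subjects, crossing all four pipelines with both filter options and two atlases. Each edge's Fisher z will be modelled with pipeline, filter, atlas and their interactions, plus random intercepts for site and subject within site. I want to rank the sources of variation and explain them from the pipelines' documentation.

Your factor levels are copied from names that someone else gave the files. A model cannot tell whether a named treatment happened. If one group's treated and untreated data are really the same, the average treatment effect shrinks, and that group appears to respond differently from the rest.

NIAK is that group here. Its "filtered" series in ABIDE equal its unfiltered series, whereas C-PAC, CCS and DPARSF are truly band-passed. Why is unknown. You will underestimate the filter effect and get a spurious pipeline-by-filter interaction, which could tempt you to say that NIAK's denoising makes filtering unnecessary.

The model is fine, but test its inputs before submitting. Within each pipeline and atlas, calculate every subject's maximum absolute difference between filter options. A zero means that you have one condition entered twice. To learn which condition, examine power above 0.1 Hz, using the site's own repetition time. Low frequencies are a poor guide because drift removal suppresses them too.

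Then refit without NIAK and see how the filter and interaction terms change. To keep all four pipelines, build the filtered level yourself by applying one 0.01–0.1 Hz filter to every unfiltered series. Report how far matching changes the pipeline gaps before ranking any documented explanations.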